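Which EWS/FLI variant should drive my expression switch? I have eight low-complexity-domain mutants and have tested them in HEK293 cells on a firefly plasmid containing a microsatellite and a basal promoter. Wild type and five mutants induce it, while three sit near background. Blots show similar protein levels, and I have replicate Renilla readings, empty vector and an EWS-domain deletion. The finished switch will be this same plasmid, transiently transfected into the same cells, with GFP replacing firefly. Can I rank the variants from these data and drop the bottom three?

Your finished switch uses the same repeat, basal promoter and cells as your assay. That means you have measured activity in the setting where you need it, so yes, rank them and drop the three.

An isolated repeat causes trouble when it stands in for natural genes. An EWS-domain mutant can do almost nothing on the repeat alone, yet perform like wild type when the repeat lies within its native promoter, and retain partial activity at endogenous targets. Anyone classifying mutants for that purpose should screen both reporter designs together. Your switch has no native flanking DNA, so activity that depends on those surroundings would be of no use to it.

Go ahead as follows.

1. Divide firefly by Renilla in every well, and check that no variant has unusually low Renilla readings that would inflate its ratio.

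2. Divide each ratio by the mean empty-vector ratio from the same experiment. This gives fold induction, F.

3. Calculate relative activity as (F_mutant − 1)/(F_wild-type − 1). Zero means no induction, and one means wild-type induction.

4. Use the variation among EWS-deletion replicates to set the inactive range, and drop variants that fall inside it. Your blots already argue against poor expression as the explanation.

5. Rank the rest across independent transfections, treating differences smaller than the replicate variation as ties.

6. Test your preferred variant on the plasmid with the repeat removed. Induction should fall if the switch works through the microsatellite.

7. Swap in GFP and confirm that the on and off states are far enough apart for your application.

You have no need for a native-promoter reporter or an endogenous rescue experiment. In your records, describe the rejected variants as failing to activate this cassette, since that is the property you tested.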